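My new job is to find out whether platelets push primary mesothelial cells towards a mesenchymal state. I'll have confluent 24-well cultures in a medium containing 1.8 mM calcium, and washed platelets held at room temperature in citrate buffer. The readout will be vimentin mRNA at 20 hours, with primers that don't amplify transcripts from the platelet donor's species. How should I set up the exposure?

Carried-over platelet RNA is the obvious objection, but these primers won't see it.

I'm more interested in the journey from tube to cell. The stimulus is itself alive and excitable, and it must cross a fluid that lacks the restraint of its storage buffer. A stimulus that goes off in transit may have less to deliver on arrival, and the recipient then gets blamed for being unresponsive.

Here the crossing is from citrate into calcium-rich medium. With carcinoma cells, that much calcium can weaken the induction of mesenchymal genes, probably because platelets activate before contact. For mesothelium this is only a suspicion, but if it holds, I would underestimate the effect or miss it altogether.

I'll therefore titrate EGTA before calling these cells poor responders. The starting point, borrowed from just one carcinoma line, is 2 mM, about equal to the calcium. More isn't safer, since above 3 mM induction in that line almost disappears. I'll test 0, 1, 1.5, 2, 2.5 and 3.5 mM, each with buffer, platelets or TGF-β at 20 ng/mL. EGTA goes in immediately before the platelets, which go to 2 × 10⁷/mL. If calcium is limiting the response, an intermediate dose should beat zero. Because mesothelial junctions also need calcium, I'll accept a dose only if attachment, baseline vimentin and the TGF-β response stay unchanged.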